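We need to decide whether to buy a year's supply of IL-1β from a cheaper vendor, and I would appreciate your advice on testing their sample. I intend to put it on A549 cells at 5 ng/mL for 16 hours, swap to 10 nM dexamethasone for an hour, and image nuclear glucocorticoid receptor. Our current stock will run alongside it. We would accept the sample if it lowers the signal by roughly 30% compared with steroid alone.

That acceptance rule would reject good cytokine. A loss of roughly 30% requires IL-1β to remain during the steroid hour, and after your swap neither preparation should show a clear loss.

Keep the overnight step, then give each group 10 nM dexamethasone mixed with 5 ng/mL of the same IL-1β preparation it had overnight. Change the medium in the steroid-only wells at the same times. Divide each group's nuclear intensity by the steroid-only value and multiply by 100.

Buy from the new vendor if its sample matches your current stock at around 70 on this schedule.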